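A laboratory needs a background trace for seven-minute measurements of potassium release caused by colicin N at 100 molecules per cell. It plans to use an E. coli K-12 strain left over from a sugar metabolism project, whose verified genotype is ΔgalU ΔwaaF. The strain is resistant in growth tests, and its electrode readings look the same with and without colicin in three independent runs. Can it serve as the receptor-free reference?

Efflux begins with receptor binding. Write receptors per cell as R = N × f, where N is about a million LPS molecules and f is the fraction carrying the required glucose. With only a supplier such as GalU missing, a hypothetical f of 0.01 gives 10,000 receptors, ample for 100 colicins.

Here, however, WaaF is also missing. Glucose has no attachment site, so f and R are zero regardless of supply, consistent with the flat traces. Use the strain as planned, zeroing each trace at addition and subtracting untreated drift.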